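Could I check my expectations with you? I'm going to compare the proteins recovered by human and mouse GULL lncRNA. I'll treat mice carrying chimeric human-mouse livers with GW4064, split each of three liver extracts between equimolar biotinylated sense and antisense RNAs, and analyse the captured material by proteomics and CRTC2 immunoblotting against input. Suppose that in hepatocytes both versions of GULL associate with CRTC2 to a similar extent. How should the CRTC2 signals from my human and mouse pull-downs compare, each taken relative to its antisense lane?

My first thought is that abundant biotinylated RNA in an extract can capture proteins it never meets in a cell. That matters for new proteomics hits, but you've stipulated that both RNAs associate with CRTC2 in hepatocytes, so CRTC2 wouldn't be a false partner. Nonspecific capture would have to dominate the signal to hide that association, and I see no particular reason to expect this. The antisense lanes should reveal general stickiness.

Next I wonder about the chimeric liver, which supplies both human and mouse CRTC2. An uneven mixture could favour one bait if binding were strongly species-specific. But CRTC2 is well conserved, and baits compared in the same extract meet the same protein pool and GW4064 exposure, so I'd expect a modest effect at most.

I also notice that the two antisense RNAs have different sequences, so their backgrounds needn't match. Dividing by faint bands could exaggerate a small difference, which your comparison against input will help expose.

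So I'd expect both sense pull-downs to show clear CRTC2 enrichment over their antisense lanes, of broadly similar size, with similar fractions of input recovered. I wouldn't read a modest gap between the ratios as a species difference.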